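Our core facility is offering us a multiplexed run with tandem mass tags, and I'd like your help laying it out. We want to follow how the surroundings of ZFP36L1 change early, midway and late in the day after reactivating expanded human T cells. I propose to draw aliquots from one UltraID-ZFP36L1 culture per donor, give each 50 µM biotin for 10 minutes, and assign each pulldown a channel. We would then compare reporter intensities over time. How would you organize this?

Change the labeling before assigning channels. Ten minutes at 50 µM is enough in FLYRD18 cells, but it does not label expanded primary human T cells clearly, and mass tags cannot recover biotinylation that never took place. The usual starting point for these cells is 500 µM for 16 hours. As that would smear your stages together, build the series from windows of 2 to 3 hours.

1. Establish that the bait fusion is expressed. If it isn't, correct the construct or transduction before touching the biotin dose.
2. Transduce cells from each donor with UltraID-GFP, which yields more specific bands than the ligase alone.
3. Maintain the cells in biotin-containing medium. Roughly 50 nM is workable, although it has not been shown to beat biotin-free medium. It may support background labeling, so include transduced cells that receive no supplement.
4. Split the cells into separate cultures for each window, for example 0 to 3, 8 to 11 and 20 to 23 hours after reactivation. Give every window its own GFP and unsupplemented controls, with equal DMSO.
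5. Add 500 µM biotin as each window opens, incubate at 37°C, and wash and harvest as it closes.
6. Label an additional bait and control set with 500 µM for 16 hours. This works for your bait and provides a reference on a streptavidin blot. If even that is blank, revisit expression, the construct and detection.
7. Enrich, digest and tag the samples, keeping each bait with its matched controls in the same multiplex. Assess enrichment within each window before comparing windows.

Windows of this length give usable mass spectrometry data, but expect the overall bait and control profiles to lie only slightly apart. The ideal dose and the shortest workable window remain unsettled, so any reduction should first pass a small blot test against solvent-only and untransduced cells, with viability unchanged. Book the run around three-hour windows at 500 µM.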